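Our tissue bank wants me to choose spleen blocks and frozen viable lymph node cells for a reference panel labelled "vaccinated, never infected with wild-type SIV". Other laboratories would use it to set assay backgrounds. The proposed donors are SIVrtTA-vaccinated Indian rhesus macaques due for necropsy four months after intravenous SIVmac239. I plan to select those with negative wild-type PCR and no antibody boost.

That selection can't support the label. Among such donors, node CD8+ T cells respond to challenge-specific Nef. Their spleens may stain for Nef as well, although those sightings are anecdotal and have no numbers behind them. Users could end up subtracting real signal as background.

I need unchallenged donors matched for vaccine and time since vaccination. Against them, I'll test the proposed material blind, with naive and wild-type-infected controls. That means KK77 on spleen, and 14 hours of challenge-specific Nef peptides on mesenteric node cells (15-mers overlapping by 11, at 5 µg/ml). For each combination of IFN-γ, TNF-α, IL-2 and IL-17, a CD8+ response must exceed 0.01% after subtracting medium alone.

Why would protected animals carry these traces? Most probably, challenge virus infects some cells, makes the Nef that the vaccine lacks, and is then suppressed or cleared. Nonspecific reactivity is the alternative that my comparison will check.

I'll build the negative panel from unchallenged vaccinees, and bank the other tissues as "challenged, no overt infection" with their Nef results attached.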